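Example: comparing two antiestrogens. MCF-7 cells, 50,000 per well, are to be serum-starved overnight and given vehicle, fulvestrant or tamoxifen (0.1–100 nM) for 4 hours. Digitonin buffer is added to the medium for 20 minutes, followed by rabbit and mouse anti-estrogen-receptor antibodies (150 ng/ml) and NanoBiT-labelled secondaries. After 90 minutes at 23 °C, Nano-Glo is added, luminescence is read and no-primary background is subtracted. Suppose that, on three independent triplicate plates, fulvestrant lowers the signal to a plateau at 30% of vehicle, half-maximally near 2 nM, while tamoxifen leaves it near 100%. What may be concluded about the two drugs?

Let's start with what makes light: two antibodies must bind the receptor and bring the luciferase fragments together. We then ask what, besides receptor loss, could remove 70% of that signal.

Could fulvestrant kill the cells? We would need most of them to die and lose their receptor within four hours, whereas nanomolar fulvestrant mainly slows growth over days. Nothing is washed away, so even detached cells remain in the assay. Could the drug left in the well inhibit the luciferase? It would need to be a nanomolar inhibitor of an unrelated enzyme and also stop at partial inhibition. A plateau with a midpoint near 2 nM fits its known action on the receptor far better.

We should also consider whether the receptor is merely hidden, since fulvestrant changes its conformation and tightens its association with nuclear structures. That could contribute, but we discard no insoluble pellet, and substantial degradation within four hours is established behaviour for this drug in MCF-7 cells. Masking is unlikely to be the main explanation, although a denaturing whole-cell blot would refine the exact fraction destroyed.

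We can conclude that fulvestrant lowers immunodetectable estrogen receptor by about 70% in four hours, half-maximally near 2 nM, consistent with degradation, while tamoxifen causes no appreciable loss up to 100 nM. That is the expected distinction between a receptor degrader and a modulator. We have measured receptor abundance, so the flat tamoxifen curve says nothing about its ability to block estrogen signalling.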